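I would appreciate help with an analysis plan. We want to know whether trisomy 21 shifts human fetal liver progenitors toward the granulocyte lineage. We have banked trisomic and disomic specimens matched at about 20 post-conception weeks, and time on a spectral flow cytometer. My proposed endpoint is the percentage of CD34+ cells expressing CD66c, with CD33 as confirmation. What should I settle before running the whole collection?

Settle whether that endpoint measures commitment at all. In mid-gestation liver, CD66c can label much or even most of the CD34+ compartment. CD33 is similarly broad, so agreement between them would not rescue your interpretation. You could greatly overcount granulocyte progenitors.

Start with a few specimens from each group. Keep the two markers on separate fluorochromes and include CD34, CD38, CD45RA, CD90 and CD49f, plus GPI-80 if it fits. After Fc blocking, position the gates using fetal fluorescence-minus-one tubes. Run adult blood mononuclear cells for intensity comparison.

Next, plot each marker against CD90 within CD34+CD38−CD45RA− cells, one donor at a time. Substantial staining of the CD90-positive cells means you should neither label all positives committed nor exclude them from stem cell counts. Report percentage and median intensity within each progenitor subset instead, and assess granulocyte output by sorting positive and negative cells into colony assays.

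There are no dependable reference percentages, and trisomic tissue needs its own measurement. If the staining seems implausible, review titration and unmixing, then try a second clone.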